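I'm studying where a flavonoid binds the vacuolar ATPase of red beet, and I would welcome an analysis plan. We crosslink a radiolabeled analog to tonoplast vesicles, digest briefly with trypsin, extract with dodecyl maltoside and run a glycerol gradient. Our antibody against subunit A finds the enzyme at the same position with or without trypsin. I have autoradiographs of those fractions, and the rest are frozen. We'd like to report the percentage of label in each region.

Thaw the other fractions first. Your antibody locates only material carrying its epitope, and an unchanged position is weak evidence that the enzyme is whole. Losing 6% of its mass would slow it by only about 4%. A richly labeled piece could therefore have come away in detergent and stayed high in the tube. Support for this behavior is slim and comes from a different protein, so test it as follows.

1. Prepare parallel gradients of undigested vesicle extract and of digests labeled with and without excess unlabeled flavonoid.

2. Stain and autoradiograph gels of every fraction, including the resuspended pellet.

3. Send competable bands from all depths for mass spectrometry or N-terminal sequencing. Spend most of your effort here. Other tonoplast proteins may bind flavonoids, and an ATPase fragment traveling beside them is easily dismissed as contamination.

4. Measure each fragment in the fractions that contain it. Label divided by stain without competitor, minus the same ratio with competitor, gives specific labeling per unit protein.

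5. For your percentages, divide each lane's competable signal by the proportion loaded, add across fractions, and express each ATPase fragment relative to their combined total. If released regions hold a fraction f, multiply peak-based percentages by (1 − f). Until you know f, call them percentages of label recovered in the peak.

6. Reconcile the total with label in undigested enzyme. Then label and trypsinize purified ATPase and run the entire digest on a gel. Look for labeled bands that your peak lacks, bearing in mind that purified enzyme may label or cleave differently.

7. Place all fragments on the subunit sequences, keeping precursors with their products. Use unlabeled overlaps to trim candidate regions, and mark gel-derived boundaries as uncertain.

Your percentages will partly reflect how readily each region crosslinks, so do not interpret them as affinities or numbers of sites. Separate labeled regions could surround a single flavonoid.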